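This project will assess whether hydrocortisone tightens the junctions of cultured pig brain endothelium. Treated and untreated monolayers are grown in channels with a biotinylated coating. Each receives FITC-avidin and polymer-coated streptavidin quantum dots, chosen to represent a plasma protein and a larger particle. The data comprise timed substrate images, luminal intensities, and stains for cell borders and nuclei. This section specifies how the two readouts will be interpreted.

Avidin permeability will be the junctional endpoint. Dots will be analyzed separately, because size predicts permeability only within a shared route. They appear to cross cell bodies and can read about four times higher than avidin at baseline, so high dot flux will not count as junctional leakage. We will assign routes by overlaying deposits on the stains, classifying border lines and corner spots as junctional and diffuse signal as possibly transcellular. Since the evidence comes from one rat cell type and one formulation, dot permeability will be labeled apparent until a biotin-free control confirms capture.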